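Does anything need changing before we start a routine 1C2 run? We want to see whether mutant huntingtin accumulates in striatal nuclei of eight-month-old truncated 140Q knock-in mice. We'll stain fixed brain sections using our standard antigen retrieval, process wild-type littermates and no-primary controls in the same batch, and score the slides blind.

Background from a mouse antibody on mouse tissue is the common objection, but your controls will expose that. A subtler issue is relying on an antibody to find a short form of its target. This can fail when its record comes from another assay, where the target may be presented differently.

With these mice, that trouble arises on direct westerns, where 1C2 can miss the exon 1-sized fragment. Experience is mixed, so people running blots should check with mEM48, use nitrocellulose because PVDF can lose the fragment, and find its gel-dependent position with a repeat-matched exon 1 control.

You, however, are staining sections, the very assay in which 1C2 is known to detect nuclear huntingtin. There is no change of assay, and nothing has to be extracted or held on a membrane. Go ahead with 1C2 as planned, and score nuclear staining against your wild types.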